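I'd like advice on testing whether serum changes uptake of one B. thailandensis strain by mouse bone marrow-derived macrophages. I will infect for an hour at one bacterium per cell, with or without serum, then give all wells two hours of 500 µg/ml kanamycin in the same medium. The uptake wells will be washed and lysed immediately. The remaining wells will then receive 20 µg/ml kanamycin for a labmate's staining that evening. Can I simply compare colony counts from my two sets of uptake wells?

Yes, the ordinary comparison fits your design. Low-dose kanamycin causes trouble when it stays on infected macrophages before they are counted. Over seven hours in these cells, it lowers recovery of two related Burkholderia species and makes the more sensitive one seem to survive less well. Your uptake wells will already be lysed when the low dose goes into the other wells, so it cannot affect your counts.

Here is how I would run it.

1. Seed equal numbers of macrophages in replicate wells for the two conditions.
2. Prepare both inocula from one culture, and plate dilutions of each so that you know how many live bacteria you add.
3. Confirm in cell-free wells that your two-hour kanamycin treatment eliminates this strain in the medium you will use.
4. Infect for one hour with or without serum, keeping volumes and timing matched.
5. Replace the medium in both sets with the same kill medium, and incubate for two hours.
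6. Wash thoroughly so that kanamycin is not carried onto the agar, and check that the monolayers remain comparably intact.
7. Lyse at once, make serial dilutions, and plate them.
8. Calculate bacteria per well as colonies × dilution factor × total lysate volume ÷ plated volume. Divide by the number added to that well to obtain the fraction recovered.
9. Repeat with independent macrophage preparations, and compare the serum and serum-free fractions within each preparation.

You are using one strain and one kill treatment, so no difference in drug sensitivity between strains enters the comparison. You also have no later incubation from which to remove the antibiotic. Go ahead as planned, and report uptake with and without serum as the fraction of the inoculum recovered at three hours.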